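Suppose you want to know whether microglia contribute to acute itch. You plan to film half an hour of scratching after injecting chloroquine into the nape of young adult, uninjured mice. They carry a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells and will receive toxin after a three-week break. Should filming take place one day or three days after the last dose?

1. Plan to film at three days. In mice of this kind, toxin can deplete dorsal root ganglion macrophages despite the break. Their numbers can return by day 3 while spinal microglia remain largely absent, so an earlier session risks blending two losses.
2. Check the tissues that serve the nape. The timing comes from cell counts made for pain work, and neither its fit at this level nor its effect on scratching should be assumed. Pilot days 2 and 3, staining cervical dorsal horn and ganglia for Iba1 and nape skin for F4/80, beside toxin-only controls.
3. Try later days if ganglia or skin remain depleted. Both need to recover before microglia do.
4. Collect the same tissues after filming. Scratching alone cannot tell you which cells were absent, though counts cannot guarantee that returning cells work normally.
5. Use day 3 if microglia alone remain low. If no day meets that condition, add a more selective method before calling the itch microglial.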